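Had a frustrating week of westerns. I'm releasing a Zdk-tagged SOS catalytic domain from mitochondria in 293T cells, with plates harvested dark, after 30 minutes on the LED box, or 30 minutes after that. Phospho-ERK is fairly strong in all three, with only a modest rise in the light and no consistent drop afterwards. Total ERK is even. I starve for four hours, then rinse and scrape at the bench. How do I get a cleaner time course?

My best bet is that SOS is already active in the dark. 293T cells express so strongly that cargo can outnumber the anchor, and a little free SOS is enough to activate Ras. Your harvest may add to this, since room light releases Zdk in seconds and rinsing and scraping can raise phospho-ERK within minutes.

1. Find the source with one small blot. Compare anchor-only cells with cells carrying both constructs, all kept dark, harvested either your usual way or as in step 3. High signal only with SOS, despite careful harvesting, means leak. Signal that falls with the new harvest means handling, and high signal everywhere points to starvation or density. Include five minutes of 10 ng/mL EGF to see how much headroom you have.

2. Express less SOS. Try three-, ten- and thirtyfold less plasmid, holding the anchor constant and making up the total with empty vector. Harvest about 24 hours after transfection.

3. Harvest under dim red light, one plate at a time. Skip the rinse, aspirate, and immediately add hot SDS sample buffer, about 200 µL per six-well well. Lyse the lit samples straight off the box.

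4. Starve longer if anchor-only cells are high. Try overnight in 0.1 to 0.5% serum, aiming for 70% confluence at harvest, with no medium change on the day.

5. Sample earlier. ERK often peaks within 5 to 10 minutes and then adapts, so 30 minutes may miss most of the rise. Take 0, 2, 5, 10 and 30 minutes of light, then 5, 15 and 30 minutes of darkness after a five-minute exposure. An illuminated anchor-only plate will reveal any effect of heating.

If the baseline cleans up but phospho-ERK still won't fall afterwards, image tagged SOS to check that it returns to mitochondria. Plain TOM20-LOV2 can aggregate and recapture poorly, and a blot averages cells that reset with those that don't.

If the dark signal stays high even at low DNA doses, make a stable line sorted for high anchor and low cargo, or switch to iLID-based Opto-SOS, which recruits SOS directly to the plasma membrane.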